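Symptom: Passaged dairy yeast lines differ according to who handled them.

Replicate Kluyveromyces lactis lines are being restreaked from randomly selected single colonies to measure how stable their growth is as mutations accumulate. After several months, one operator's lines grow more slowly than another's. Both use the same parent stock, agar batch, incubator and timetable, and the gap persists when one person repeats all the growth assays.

Possible cause: The operators touch different parts of their colonies. Habitual center sampling can enrich slow, stress-resistant variants, whereas edge sampling favors quick growers, however randomly the colony was selected.

Check: Ask where each person picks, and assay heat survival alongside the parent. This explanation is extrapolated from bacteria.

Remedy: Restart from frozen parent stock. At each passage, transfer one random colony in its entirety into 1 mL of sterile phosphate-buffered saline, vortex away all clumps, and streak the mixture promptly. Agreeing on one picking spot would only give everyone the same bias.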